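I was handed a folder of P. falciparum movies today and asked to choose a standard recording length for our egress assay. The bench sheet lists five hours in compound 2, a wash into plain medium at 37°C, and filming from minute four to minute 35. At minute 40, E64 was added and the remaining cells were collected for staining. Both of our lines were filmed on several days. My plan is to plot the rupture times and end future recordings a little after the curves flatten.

What could make these times a poor guide? I would worry if the schizonts had been in E64 while the clock was running. It can stretch the time to vacuole rupture and poration about twofold, and it may make different lines look alike, so a window chosen that way could mislead me.

Here it went in at minute 40, five minutes after the last frame. It cannot have affected anything on film. These are the movies I need, and my plan stands.

I'll count from washout, adding four minutes to the video timestamps. Cells already ruptured at the start stay in, marked as at or before minute four. I'll draw a cumulative curve for each line on each day, note how many cells never burst, and put the cutoff a few minutes beyond the latest plateau. I have no reason to rescale anything or film again.

Not every lab finds that E64 delay. If we ever want to add the drug earlier, I'll check its effect in a separate dish first.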